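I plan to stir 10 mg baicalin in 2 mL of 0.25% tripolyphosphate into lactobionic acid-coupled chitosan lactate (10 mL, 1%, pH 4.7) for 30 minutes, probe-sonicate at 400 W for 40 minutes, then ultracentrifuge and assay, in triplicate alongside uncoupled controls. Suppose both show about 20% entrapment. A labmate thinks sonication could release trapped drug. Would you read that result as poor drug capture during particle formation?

What catches my eye is 400 W for 40 minutes in only 12 mL. That is nominally 960 kJ if run continuously. Even if just a tenth of the power reached the liquid, it would initially warm by roughly 50 °C a minute without cooling. Ice and pulsing would limit the heating, but cavitation would still shorten chitosan chains and break up particles. This goes far beyond a brief burst to loosen aggregates.

Would these particles hold their drug through that? They are soft ionic gels, and baicalin is a small molecule held noncovalently. With 5 mg of tripolyphosphate to 100 mg of chitosan lactate, they are also lightly crosslinked. Since you separate them after sonication, any released drug will be counted as never trapped, as will drug on fragments too small to pellet. Both push the result downwards, potentially by a lot, so your labmate has a real point.

The matching uncoupled controls don't resolve it, because they get the same treatment and could lose drug in the same way. On the other hand, capture really could be poor, since so little crosslinker may leave much of the polymer dissolved. Capturing 20% and keeping it all would look the same as capturing 60% and losing two-thirds.

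I'd split each batch after stirring and ultracentrifuge one portion unsonicated, then compare equal volumes sonicated for, say, 2, 10 and 40 minutes. I'd record temperature and particle size, and assay both pellet and supernatant to catch degradation, with a polymer-free sample to check that precipitated baicalin isn't counted as trapped. If entrapment is already near 20% before sonication, formation is the problem. If it starts high and falls, cut back the sonication. Without that comparison, I'd report 20% only as the drug retained after processing.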